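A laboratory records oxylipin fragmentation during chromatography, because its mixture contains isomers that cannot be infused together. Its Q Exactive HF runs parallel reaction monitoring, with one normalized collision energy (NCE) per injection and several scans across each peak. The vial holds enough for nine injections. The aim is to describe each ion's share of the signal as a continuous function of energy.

An ion's share depends on the energy actually delivered. Write that response as f, and suppose delivery stops falling below some setting E₀. At setting E, we then observe

I(E) = f(max(E, E₀)) + noise.

Such a floor is unproven, but it would explain why mediator curves on the HF are often flat from NCE 10 to about 18. Three consequences follow, whether the ions come from a column or a syringe.

First, every setting below E₀ measures f(E₀). Injections at 10, 12, 14 and 16 would supply one distinct energy, while a four-parameter curve needs at least five.

Second, E₀ can be bracketed. Inject at 10, 18 and 20. If only 20 differs beyond scan scatter, the edge is near 18, so spend the remaining injections at 21, 22, 24, 27, 32 and 40. If 10 and 18 differ, look lower, and if all agree, look higher.

Third, the data say nothing about f below E₀, and a smooth curve forced through the flat stretch can be distorted. Omit those points and predict only above the edge.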